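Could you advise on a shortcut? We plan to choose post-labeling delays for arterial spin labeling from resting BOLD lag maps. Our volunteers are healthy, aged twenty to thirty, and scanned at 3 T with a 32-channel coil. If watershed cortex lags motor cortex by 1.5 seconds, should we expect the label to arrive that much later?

You would be using the time of a reaction to stand for the time of a delivery. That overstates the gap whenever the later recipient is also slower to react.

Your label tracks delivery, whereas BOLD also waits on the local vessels' response, and watershed cortex tends to be slow. Expect an arrival gap of roughly half a second or less, perhaps in the same direction. Waiting the full extra time would waste signal as the label decays.

Resting lag most likely reflects local hemodynamic response timing more than transport. A simultaneous trigger can generate a similar map, and so can individual networks, which is why removing the global signal won't rescue the shortcut. Not every lab finds this, so check in a few volunteers. Measure arrival with multi-delay labeling, compare the gaps in seconds as well as the maps' shapes, and set your delays from the measured arrivals.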